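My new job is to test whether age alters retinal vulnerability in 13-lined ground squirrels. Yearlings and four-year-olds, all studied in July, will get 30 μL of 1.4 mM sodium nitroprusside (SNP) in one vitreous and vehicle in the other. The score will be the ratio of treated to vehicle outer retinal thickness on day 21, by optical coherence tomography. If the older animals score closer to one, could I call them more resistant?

Hibernation state is the first objection anyone will raise, but both groups will be studied in the same summer month.

I'm more concerned that the denominator comes from a dosed animal. Whenever a treatment can move both halves of a ratio, the ratio measures how uneven its effect is. Two groups can then differ in score simply because the effect is more widespread in one.

Suppose treated eyes lose 40% at both ages. Yearlings with untouched vehicle eyes would score 0.60. Older squirrels whose vehicle eyes lost 20% would score 0.75. I'd be calling the group with more total damage the resistant one.

I don't know whether age works that way. What is known, on slender evidence, is that SNP at this dose can injure the opposite eye in this species, to a degree that varies among animals. The cause hasn't been identified. A higher ratio alone therefore couldn't establish resistance.

Within each age group, I'll randomize some squirrels to vehicle in both eyes. Every eye will have a volume scan before injection, so that I can revisit several registered locations and calculate loss as 1 − day 21 thickness/baseline thickness. For each age, I'll subtract the control animals' mean loss from that of the SNP eyes, then compare those two effects with the animal as the unit. Fellow eyes will get the same analysis, plus a masked count of how many have lesions at each age.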